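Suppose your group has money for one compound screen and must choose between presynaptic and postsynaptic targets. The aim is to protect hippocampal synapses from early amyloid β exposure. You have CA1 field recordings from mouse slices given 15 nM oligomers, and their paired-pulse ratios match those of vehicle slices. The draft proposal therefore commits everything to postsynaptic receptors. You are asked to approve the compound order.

Before you sign, ask what ruled out the terminal. A steady ratio cannot do that under amyloid. Release can climb at low doses like yours and drop at several hundred nanomolar, and you are watching it through AMPA receptors that may also have changed.

Imagine that the first pulse normally desensitizes some receptors, trimming the second response. If oligomers desensitize them beforehand, that trimming shrinks, pushing the ratio up just as extra release pulls it down. This explanation has not been replicated, and laboratories dispute whether the trimming normally happens, so test your own preparation.

Above all, compare FM1-43 unloading or pHluorin signals between oligomers and vehicle, because neither depends on those receptors. For support, repeat the recordings with 100 µM cyclothiazide in both groups to block desensitization. That drug can affect release too, so measure its effect against time-matched slices without it. A falling ratio with a growing first response favors increased release.

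If the methods conflict, lean on the imaging. Then choose your library.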